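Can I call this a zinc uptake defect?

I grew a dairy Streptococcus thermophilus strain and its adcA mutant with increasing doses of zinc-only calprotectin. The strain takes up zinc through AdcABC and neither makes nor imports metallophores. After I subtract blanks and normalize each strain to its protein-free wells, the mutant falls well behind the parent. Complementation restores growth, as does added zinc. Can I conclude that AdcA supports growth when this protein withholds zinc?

Your strain uses no metallophore, so the ordinary reading holds. Zinc-only calprotectin can exaggerate AdcA's importance in bacteria that also collect zinc through a broad-spectrum metallophore, apparently because the metals it leaves free obstruct that second route. In those organisms, you need wild-type protein to judge whether the defect also occurs with native calprotectin. Your cells have no such route to obstruct. Go ahead and report 1 − (normalized mutant growth)/(normalized parent growth) at each dose, name the protein used, and conclude that AdcA supports growth under this zinc limitation.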